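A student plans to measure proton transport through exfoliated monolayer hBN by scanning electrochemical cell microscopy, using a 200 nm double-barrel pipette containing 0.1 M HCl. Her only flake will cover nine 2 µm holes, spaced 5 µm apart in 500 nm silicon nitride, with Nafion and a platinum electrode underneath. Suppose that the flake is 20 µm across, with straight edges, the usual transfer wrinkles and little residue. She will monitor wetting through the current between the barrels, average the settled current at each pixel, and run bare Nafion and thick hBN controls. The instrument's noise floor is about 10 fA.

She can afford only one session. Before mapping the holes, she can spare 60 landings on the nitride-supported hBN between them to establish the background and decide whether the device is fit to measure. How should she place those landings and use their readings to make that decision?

A landing between the holes puts 500 nm of insulator beneath the hBN. Under a droplet about 200 nm wide, conduction through that nitride should be far below 10 fA. Its capacitance is only a few attofarads, and using settled currents removes the larger charging transient from the apparatus. We therefore expect flat, supported hBN to read as noise. A failed landing would read the same, but the current between the barrels rules that out.

It is tempting to scatter all 60 landings and reject the device if any show current. Consider, though, how little conduction that takes. At half a volt, 10 fA corresponds to 50 teraohms. A wrinkle running to a hole could hold water and acid in contact with the Nafion. A channel with a cross section of 10 square nanometres, a length of 2 µm and the conductivity of dilute acid would have a resistance of a few hundred gigaohms, enough to pass picoamps. Even a channel a hundred times poorer could be detected.

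Protons might therefore cross the hBN at a wrinkle and travel beneath it to a hole in a perfectly usable device. We cannot know whether her wrinkles are wet, but a blind grid could easily hit a few. One reading of 1 pA would lift the mean of all 60 above the noise floor.

Other routes are less likely. The array spans about 12 µm, leaving roughly 4 µm to the edges of a centred flake, so the droplet cannot reach around them. With little residue, a continuous conducting film is also unlikely. Such a film, or an electrical leak, should show up on flat areas too, which makes those areas the fair test. Quiet readings there cannot prove that the suspended hBN is intact, however, because nitride blocks current beneath a tear as well. That judgment comes from the maps and controls.

She should place about 48 landings on flat hBN in the four spaces between diagonally adjacent holes, well clear of visible wrinkles, and 12 on wrinkles, keeping the sets separate. The median and scatter of the flat set define her background. If these match the instrument's baseline and noise, she should map, even if wrinkles or isolated spots conduct. Only sustained current across the flat areas should make her stop and look for a leak.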